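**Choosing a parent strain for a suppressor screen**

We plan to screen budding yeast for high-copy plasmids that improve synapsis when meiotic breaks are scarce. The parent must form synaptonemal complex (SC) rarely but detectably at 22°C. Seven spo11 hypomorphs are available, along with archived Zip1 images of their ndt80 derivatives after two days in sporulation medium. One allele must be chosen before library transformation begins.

Choose from fresh spreads. Long arrest can give a severe allele SC in most nuclei while leaving another almost unchanged, so the archive could make you discard the best parent.

1. Use isogenic homozygotes with functional NDT80 and no other prophase block, because extra time probably allows extra breaks. A normal-looking arrested wild type cannot exclude this bias.
2. Keep every culture at 22°C, since many alleles are cold sensitive.
3. Follow each strain over time and collect when Red1 staining and SC peak, because timing can differ.
4. Costain Red1 and Zip1, and examine at least 100 Red1-positive nuclei. Red1 identifies prophase without lengthening it.
5. Count two or more Zip1 lines as partial SC and lines throughout as full SC. A lone line could be a polycomplex, so it counts as none.
6. Calculate (partial + full) / Red1-positive nuclei for frequency, and full / (partial + full) for completeness.
7. Pick an allele whose frequency stays low but above zero at adjacent times. Confirm low crossing over physically in unarrested cells at 22°C, because the two measures should roughly agree.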